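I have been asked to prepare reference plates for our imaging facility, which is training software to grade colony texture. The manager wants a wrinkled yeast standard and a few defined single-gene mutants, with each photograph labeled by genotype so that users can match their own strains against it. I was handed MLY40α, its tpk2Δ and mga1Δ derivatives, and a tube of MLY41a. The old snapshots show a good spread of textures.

Normally I would photograph each mutant beside its parent and label the difference with the deleted gene, but that would give these pictures misleading labels. MLY40α has a premature stop in RIM15 that MLY41a lacks. It looks almost normal, yet it turns the slight effects of these two deletions into substantial smoothing. Someone with a true single knockout would fail to match my standard.

So I need RIM15 sequenced in all four tubes, with attention to 1216G>T. Then I will rebuild both deletions in verified MLY41a and use that set for the single-gene references. The old mutants can still supply smoother examples, labeled as doubles.

I also need separate panels for each mating type. MATα is a bit less elaborate here even with working RIM15, and I do not want that folded into a gene's label. Everything will grow together on yeast extract and peptone agar with 0.5% glucose for six days.

Since the interaction is only qualitatively established, I will restore RIM15 in the old mutants and see whether their wrinkles return.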